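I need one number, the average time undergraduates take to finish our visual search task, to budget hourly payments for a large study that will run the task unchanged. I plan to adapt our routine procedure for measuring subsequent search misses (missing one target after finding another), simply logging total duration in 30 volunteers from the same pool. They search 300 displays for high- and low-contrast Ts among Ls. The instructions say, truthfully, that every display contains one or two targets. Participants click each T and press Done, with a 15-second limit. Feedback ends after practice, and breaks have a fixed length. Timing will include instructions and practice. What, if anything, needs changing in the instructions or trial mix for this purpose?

I need the mean duration of these 30 sessions to predict the mean in the large study, so what matters is anything that would make the two differ.

The instructions are my first candidate. People who know there are at most two targets can stop as soon as they find a second, while those who have found one must decide how long to keep looking. The proportion of two-target displays will shape that decision, and without feedback some will drift towards quitting early and missing faint Ts. That could matter for interpreting miss rates. But the large study has the same instructions, mix and feedback, so these habits are part of the duration I want. Changing them would mean timing a different task.

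Does the 15-second limit hide slow searches? It cuts them short, but it will do so in the large study too, so the logged time is still the payable time. It also caps searching at 300 times 15 seconds, or 75 minutes, which limits how far one slow person can pull the mean.

Next I wonder whether the clock misses part of the task. Instructions and practice are included, breaks are fixed, and everyone does all 300 displays, so learning and fatigue are captured without extrapolation.

Is 30 enough? I don't know the spread yet, but if the standard deviation were as much as ten minutes, the standard error would be about 1.8 minutes and the 95% interval roughly four minutes either side. That is adequate for a budget, and the sample will show its own precision.

That leaves the people and their incentives. They come from the same pool, so I have no reason to expect different ability. The large study pays by the hour, though, and I'm not told how the volunteers are rewarded. Someone unpaid or on flat credit gains by pressing Done early, whereas someone paid for time has less reason to hurry. One extra second per display adds five minutes, so this is worth matching, and doing so doesn't touch the task.

I would change nothing in the instructions or trial mix. I would time the 30 volunteers as planned, on the same hourly terms as the large study, and budget from their mean.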